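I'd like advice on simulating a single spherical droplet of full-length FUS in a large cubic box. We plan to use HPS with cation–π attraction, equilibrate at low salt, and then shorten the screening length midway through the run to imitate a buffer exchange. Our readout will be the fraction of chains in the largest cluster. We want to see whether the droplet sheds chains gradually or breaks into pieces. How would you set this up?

Change the starting state first. With standard weights, this model gives full-length FUS statistically the same critical temperature even when the Coulomb term is removed altogether, and twice the term makes little difference. Real FUS dissolves at intermediate salt, but your exchange would be weakening something that adds almost no stability. A sphere uses the same interactions as a slab, so it runs the same risk.

1. Multiply the Debye–Hückel prefactor by four, retaining the cation–π attraction and the low-salt screening length. This raises the bulk critical temperature by approximately 4%.
2. Equilibrate at a model temperature of 400 K. That is just below the bulk critical point, and a finite droplet can evaporate there, so confirm that yours persists. Add chains or shrink the box if necessary.
3. Imitate the exchange by dropping the multiplier from four to two. The accuracy of varying the screening length at the fourfold weight is unproven.
4. Follow the largest cluster in several independent runs, alongside controls held at four, and present the breakup as a qualitative model of salt-induced dissolution.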